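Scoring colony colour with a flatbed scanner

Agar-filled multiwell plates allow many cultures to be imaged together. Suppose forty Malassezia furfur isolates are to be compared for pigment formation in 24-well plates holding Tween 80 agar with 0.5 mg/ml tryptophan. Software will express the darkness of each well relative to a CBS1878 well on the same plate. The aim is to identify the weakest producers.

Choose the agar before calibrating the scanner. On ordinary plates, CBS14141 looks weak on Tween 80 agar at up to 0.5 mg/ml tryptophan, yet browns dose-dependently on peptone-free modified Dixon or minimal agar. CBS1878 browns on all three, so normalising to it cannot recover colour that another isolate never developed.

Fill the wells with either of those two media, giving each isolate matched wells with and without tryptophan. Incubate at 30 °C and compare the pairs on days 4 and 8. Mark pale isolates imaged only on Tween 80 agar as unclassified, and rerun them.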